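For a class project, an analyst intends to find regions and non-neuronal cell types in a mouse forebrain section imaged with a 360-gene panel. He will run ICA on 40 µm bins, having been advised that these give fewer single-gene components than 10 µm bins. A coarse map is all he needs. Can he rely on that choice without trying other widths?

1. Can he proceed without comparing widths?

Yes. For this tissue and panel size, 40 µm is the recommended starting point. A comparison becomes necessary if he wants finer detail.

2. Can such wide bins recover scattered cell types?

Yes. Endothelial cells, microglia and astrocytes emerge alongside anatomical regions. That does not establish 40 µm as the best or most accurate width.

3. Can he accept every component?

No. Short gene lists can still be ambiguous. He should keep 40 µm, annotate components from their genes and maps, and cluster on the interpretable ones.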